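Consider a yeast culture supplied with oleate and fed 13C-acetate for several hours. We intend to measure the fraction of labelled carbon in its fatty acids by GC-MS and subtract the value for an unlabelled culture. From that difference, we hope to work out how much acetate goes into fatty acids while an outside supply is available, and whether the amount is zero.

Equating no enrichment with no incorporation ignores pool size. Assume that n labelled carbons mix among N total fatty acid carbons and are all detectable. Excess enrichment is then roughly n/N, which disappears into control scatter when N is large enough.

Radioactive counts involve no such division: nmol acetate retained = band dpm ÷ (medium dpm per nmol × fraction analysed).

Serum-grown insect-stage trypanosomes incorporate 14C into fatty acids without detectable 13C enrichment, though dilution is only one possible cause. For yeast, check with [1-14C]acetate and report flat enrichment as below detection.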